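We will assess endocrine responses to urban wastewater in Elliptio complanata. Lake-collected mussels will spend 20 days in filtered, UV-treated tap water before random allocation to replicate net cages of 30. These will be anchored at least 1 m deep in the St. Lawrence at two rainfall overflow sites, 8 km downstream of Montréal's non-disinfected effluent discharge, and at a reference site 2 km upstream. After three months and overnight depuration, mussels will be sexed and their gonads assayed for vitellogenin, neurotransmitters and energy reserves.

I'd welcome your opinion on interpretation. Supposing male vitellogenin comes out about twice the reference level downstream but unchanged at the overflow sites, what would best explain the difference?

Let's start with what each cage receives. Downstream, we have a continuous municipal discharge carrying natural estrogens, ethinylestradiol and weaker mimics such as alkylphenols. At the overflows, we have brief pulses of sewage diluted by rain, separated by ordinary river water. Over three months, those can be very different cumulative doses, and any response to a pulse has time to fade.

Could our downstream cages miss the plume? In a river this wide, effluent can stay in a fairly narrow band for kilometres, so placement matters. But missing it would push our result toward the reference value, and we are supposing a doubling. We would need both a miss and a separate local cause to explain that, which is less likely than exposure. Sitting at the plume's edge would mainly make us underestimate the effect at its centre. Conductivity, ammonium or fecal coliforms at the cages would confirm contact.

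Next we should ask whether the vitellogenin signal could reflect reproductive condition. Effluent adds food, and if we measure alkali-labile phosphate, we also detect other phosphoproteins. Because male baselines are low, a little egg-bearing tissue could matter too. However, random allocation from one lake should spread pre-existing hermaphrodites across sites, microscopic sexing can identify them, and our energy reserve and gonad measurements should expose a nutritional difference large enough to double the signal. These points limit how precisely we can name the mechanism, especially as mussel estrogen signalling differs from that of fish, but they give us little reason to discard the response.

So our best explanation is sustained exposure to estrogen-like, endocrine-active constituents of the effluent downstream, with overflow exposure too intermittent and dilute to leave a lasting rise. We would report a feminizing-type response in males, without assigning it to one compound or receptor. We would also check overflow dates against retrieval, since unchanged vitellogenin does not exclude transient or other effects at those sites.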